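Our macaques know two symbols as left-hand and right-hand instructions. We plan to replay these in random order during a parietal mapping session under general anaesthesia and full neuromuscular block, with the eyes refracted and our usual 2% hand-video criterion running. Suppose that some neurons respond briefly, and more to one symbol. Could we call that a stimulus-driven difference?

A brief response to a learned instruction, with stillness judged by a threshold, normally calls for caution. Subthreshold movements can depend on the instruction, and in a working monkey their commands or feedback may masquerade as a sensory response. One would then try decoding the cue from each animal's leftover motion.

That explanation needs an animal that responds to the instruction with its muscles. Yours will be unconscious and performing no task, and the block prevents even isometric contraction. Their stillness doesn't depend on the camera.

So yes. Compare responses to the two symbols across repeats in the ordinary way, and report a reliable difference as stimulus-driven under anaesthesia.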